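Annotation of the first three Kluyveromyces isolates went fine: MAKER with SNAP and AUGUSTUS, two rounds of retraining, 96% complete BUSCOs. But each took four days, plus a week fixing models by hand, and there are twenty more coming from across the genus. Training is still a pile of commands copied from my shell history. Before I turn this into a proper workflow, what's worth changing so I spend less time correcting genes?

I'd make the annotation homology-led and drop the per-isolate retraining. Kluyveromyces genomes are compact, with about 5,000 genes and introns in only a few percent, so general predictors tend to invent introns, fuse neighbours and miss tiny first exons. BUSCO barely notices these errors.

1. Use your three corrected genomes as a benchmark. Compare them with the raw MAKER output using gffcompare, and tally the edits to see what took that week.

2. Transfer existing models first. Use Liftoff with -polish within species, and GeMoMa across species, drawing on your curated sets plus K. lactis and K. marxianus. YGAP is a good yeast-specific alternative that uses synteny, though its web service is harder to automate.

3. Fill gaps with one fixed AUGUSTUS model, either the supplied kluyveromyces_lactis parameters or one trained on your corrected genes. Drop SNAP unless it adds real genes. If you keep it, check your fathom commands for the customary 1,000-base flank. Flanks train the intergenic model, and long ones can cost SNAP exon accuracy. The best length depends on the program and may differ in yeasts, so compare 250, 500 and 1,000 bases once for each predictor you train, scoring exact exons and whole genes against held-out corrected models. Check leftover ORFs over about 100 codons too, keeping shorter ones when conserved.

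4. Cap introns at about 1,500 bp and require homology or RNA-seq support. If you keep MAKER for merging evidence, lower split_hit to match, set single_exon=1 if using transcripts, and run under MPI. Favour splice junctions over assembled transcripts, which often join neighbouring genes.

5. Curate once, across all isolates. Run OrthoFinder and flag splits, fusions, internal stops and proteins more than 20% off their group's median length. Search for apparently missing genes with miniprot, and check frameshifts against the reads. Inspect only flagged models and your genes of interest.

6. Keep a list of known exceptions, including ribosomal protein genes with tiny first exons, the unconventional HAC1 intron and programmed frameshifts such as OAZ1, so filters don't undo correct models.

Before wrapping this in Snakemake or Nextflow with pinned containers, test it on your most divergent curated isolate, leaving its own annotation out of the references. If it reproduces most of your manual fixes, run the other twenty.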